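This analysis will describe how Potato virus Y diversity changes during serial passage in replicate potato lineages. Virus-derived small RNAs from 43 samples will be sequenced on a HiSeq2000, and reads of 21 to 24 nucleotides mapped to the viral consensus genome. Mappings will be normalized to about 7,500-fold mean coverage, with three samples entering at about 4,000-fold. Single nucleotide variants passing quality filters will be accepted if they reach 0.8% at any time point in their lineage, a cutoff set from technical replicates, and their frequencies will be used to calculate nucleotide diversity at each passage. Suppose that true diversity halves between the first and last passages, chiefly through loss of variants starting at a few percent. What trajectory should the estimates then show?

Lower depth in three samples could in principle hide rare variants and imitate a loss of diversity. At 4,000-fold coverage, however, a variant at 0.8% is expected in about 32 reads and one at 3% in about 120, so both are readily detected at typical sites. Variants accepted at any time point are also followed throughout their lineage. Any missed at poorly covered sites or very low frequencies would contribute little, because nucleotide diversity weights variants by frequency. Reduced depth will therefore add slight noise, far smaller than a twofold change. The estimates should decline across passages, ending at roughly half their starting value.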